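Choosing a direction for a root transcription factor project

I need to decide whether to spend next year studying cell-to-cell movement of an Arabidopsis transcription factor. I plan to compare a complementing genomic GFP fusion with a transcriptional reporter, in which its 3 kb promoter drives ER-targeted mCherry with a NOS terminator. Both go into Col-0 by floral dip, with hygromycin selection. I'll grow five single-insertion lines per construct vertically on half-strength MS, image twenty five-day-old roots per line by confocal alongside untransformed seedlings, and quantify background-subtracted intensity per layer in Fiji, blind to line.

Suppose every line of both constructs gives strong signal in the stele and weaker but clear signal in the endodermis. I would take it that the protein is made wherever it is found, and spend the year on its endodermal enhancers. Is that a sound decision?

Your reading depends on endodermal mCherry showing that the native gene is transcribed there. Could the mCherry have been made in the stele instead? Protein inside the ER generally stays in its cell, but free mCherry is small enough to cross plasmodesmata. Reasoning only makes that a possibility. It has been found experimentally in roots, on limited evidence so far, that some of the product can end up outside the ER and spread into neighbouring cells, although the cause and amount are unsettled. Strong stele signal with weaker endodermal signal could then appear in every line, even if your factor is made only in the stele and moves outwards.

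I would hold the decision for two checks. First, image the reporter roots at high magnification, taking thin sections through endodermal nuclei with the exposure set for that layer. Score each layer separately, counting a network around a dark nucleus as expression and a filled nucleus and cytoplasm as probable import. Second, drive ER-targeted CFP from the same 3 kb promoter and image five-day-old roots at comparable sensitivity. Pursue the enhancers if both show endodermal ER signal, and pursue movement if only the stele does.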